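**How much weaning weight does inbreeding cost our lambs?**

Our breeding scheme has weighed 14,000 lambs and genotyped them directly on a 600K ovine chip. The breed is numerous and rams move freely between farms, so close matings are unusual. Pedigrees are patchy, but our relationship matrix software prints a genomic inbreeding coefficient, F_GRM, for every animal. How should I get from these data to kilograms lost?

**Best answer:** Put F_ROH in your weight model. Sum each lamb's runs of homozygosity above 1.5 Mb and divide by the sheep autosomal length, revalidating this human cutoff for your breed.

Those runs expose the rare recessives thought to cause most depression. F_GRM also counts coincidental matches at common SNPs, which dilute its slope to roughly var(F_ROH)/var(F_GRM) of the F_ROH slope. Well-mixed flocks suffer the most dilution.

Findings differ between labs, so try both coefficients in one model. F_ROH should keep most of the effect if rare alleles are responsible.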